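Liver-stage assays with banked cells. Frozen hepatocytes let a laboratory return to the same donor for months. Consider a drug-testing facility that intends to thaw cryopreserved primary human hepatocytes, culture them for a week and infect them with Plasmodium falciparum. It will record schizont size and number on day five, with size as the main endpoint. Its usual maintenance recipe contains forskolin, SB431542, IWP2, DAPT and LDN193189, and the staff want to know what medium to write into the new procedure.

A medium for an infection assay should be judged by its effect on the parasite. In freshly isolated human hepatocytes cultured for about a week before infection, this five-compound recipe supports both the size and number of P. falciparum schizonts poorly. Three of its components nevertheless improve on the base medium when used singly. IWP2 increases size, DNA content and the maturation marker MSP1, with no clear gain in numbers. SB431542 chiefly increases numbers and MSP1, while DAPT increases numbers and size. Neither helpful ingredients nor a reputation for preserving differentiation is thus enough to justify a mixture.

These effects are not established for cryopreserved cells. The facility should treat a single additive as a starting point to try, and check it on its own thawed cells as follows.

First, prepare serum-free Williams' E with B27 as the base.

Second, select one compound according to the endpoint. Here that is IWP2 at 0.5 µM, because size matters most. An assay built around counts would start with either SB431542 at 10 µM or DAPT at 5 µM.

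Third, assign wells to the base alone and to the base with IWP2. If the facility wishes to retain its maintenance recipe, add a set of wells for that too. Use the same donor, parasite batch and solvent concentration throughout, so that differences can be attributed to the additives.

Fourth, start treatment one day after plating and renew the medium every day.

Fifth, interrupt treatment for a three-hour inoculation in medium containing 10% heat-inactivated human serum, then return each well to its assigned B27 medium. In fresh cells, the advantage of IWP2 is lost when infected cultures remain in conventional serum-containing medium.

Finally, compare schizont size and number per well five days after infection. Write IWP2 alone into the procedure if its benefit carries over, and admit the full recipe only if the parasites do at least as well in it.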